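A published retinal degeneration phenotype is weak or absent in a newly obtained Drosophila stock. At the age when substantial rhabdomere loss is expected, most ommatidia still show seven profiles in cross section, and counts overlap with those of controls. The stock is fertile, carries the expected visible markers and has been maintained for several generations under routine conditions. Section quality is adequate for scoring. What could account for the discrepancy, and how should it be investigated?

The likeliest explanation is that rearing conditions differ from the published ones, particularly light. Many retinal degenerations are light-dependent, and routine incubators can be dim. Eye pigment also protects strongly, so a pigmented stock may barely degenerate under conditions that damage a white-eyed one. Lower temperature or carotenoid-poor food, which reduces rhodopsin, can slow degeneration too.

Next, the stock may not have the expected genotype. Visible markers do not establish that the allele is present, and a balanced stock may supply heterozygotes for scoring. Confirm the lesion by PCR or sequencing in the class of flies being sectioned. This takes only days, so do it first. The third possibility is a suppressing background, either inherited with the stock or selected during maintenance.

Once the genotype is confirmed, age newly eclosed mutants and controls of matched eye colour under the published conditions, in brighter constant light and in darkness. Measure intensity and temperature at the vials. Sample at eclosion, the reported age and about twice that age, scoring at least five flies per group blind. Record rhabdomere size as well as number at a consistent depth, since shrinkage often precedes loss.

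If light restores the phenotype, standardise that exposure. Otherwise, test the allele over a deficiency or an independent allele, or outcross for five or six generations, to expose suppression. The fallback is to obtain the authors' own stock and run both together.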